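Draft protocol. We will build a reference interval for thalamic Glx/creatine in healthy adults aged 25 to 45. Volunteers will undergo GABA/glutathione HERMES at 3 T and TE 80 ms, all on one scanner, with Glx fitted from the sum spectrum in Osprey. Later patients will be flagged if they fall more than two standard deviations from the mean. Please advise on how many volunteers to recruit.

Comments. Differences between machines are the usual objection to reference data, but you will use only one. My concern is that the spread of a difficult measurement will be taken for the spread of healthy biology. Error widens such an interval, and recruiting more people only locates the widened limits more precisely.

Your thalamic coefficient of variation (CV) could be 43–70%. Above 50%, your lower limit falls below zero, so no patient could be flagged as low.

Although it keeps all transients and subtracts nothing, the adult sum spectrum can give more variable Glx than the GABA difference spectrum, and its values can track linewidth. Poorly separated overlapping signals are one possible reason. Neither estimate reliably preserves the ranking from short-TE PRESS, whatever rescaling is applied. Results differ between labs, so test this before fixing recruitment.

1. Add short-TE PRESS in the same voxel as the reference measure, expecting a CV of about 15–26%.
2. In the first volunteers, calculate all three CVs and their correlations with linewidth.
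3. Set recruitment from the PRESS spread and the precision you need for the limits.
4. Measure patients with that same sequence.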